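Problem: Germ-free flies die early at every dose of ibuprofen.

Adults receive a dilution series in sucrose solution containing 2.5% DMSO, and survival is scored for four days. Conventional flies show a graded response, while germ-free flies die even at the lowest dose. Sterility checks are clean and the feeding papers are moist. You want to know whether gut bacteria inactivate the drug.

Suspect the solvent first. By itself, 2.5% DMSO can kill germ-free adults while sparing conventional ones. A solvent-free control can reveal this but cannot rescue the curve. Repeat all groups at 0.25% or less; for 0.25%, dilute 400× stocks into the food. Evidence for that level is limited, so compare vehicle with solvent-free food in every microbial condition, including any recolonized flies. Go lower if the vehicle still costs survival. Only then compare drug effects, each measured against its own condition's vehicle control.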